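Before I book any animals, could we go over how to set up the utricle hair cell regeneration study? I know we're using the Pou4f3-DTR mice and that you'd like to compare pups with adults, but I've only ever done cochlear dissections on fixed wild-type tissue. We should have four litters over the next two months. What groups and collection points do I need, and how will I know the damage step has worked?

I'd use four groups: Pou4f3-DTR heterozygotes and wild-type littermates at each age, all given diphtheria toxin (DT). Collect at 7, 14 and 28 days, aiming for five mice per group per point, with both sexes. That is 60 mice, and four litters will give roughly 25 to 30, half carriers from a heterozygote by wild-type cross. Use those for pups, prioritising days 7 and 28, and book adults separately.

1. Practise on spare fixed tissue first. The utricle lies beside the anterior and lateral ampullae. Peel off its pigmented roof and gently flush away the otoconia.

2. Pilot the damage in two or three carriers per age, plus controls. Usual starting points are two intramuscular 25 ng/g doses two days apart in adults, and about 5 ng/g once at P1 to P2. Check these against our approved protocol, use single-use aliquots, and monitor weight, feeding and balance.

3. Confirm loss with myosin VIIa, Sox2 and phalloidin staining, counting striolar and extrastriolar fields separately. Expect roughly 90% or greater hair cell loss in adults by day 14, with supporting cells largely preserved. Pup loss overlaps with replacement, so check around day 7. Keep the cochleae as a familiar check on the toxin. If both organs look intact, recheck genotype and DT.

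4. Allow for slow adult recovery. Replacement is modest and mostly type II cells, so move the adult day 7 group to day 60 if you can wait.

5. Separate regeneration from growth. Pup utricles are still adding hair cells, so every point needs age-matched controls. Cells that switch on Pou4f3 after DT clears may escape and pass for replacements. More toxin wouldn't reach them, so if immature hair cells are common in the pilot and you need near-complete loss, test a later injection, bearing in mind that regenerative capacity also falls with age. EdU during the first week detects mitotic replacement but misses direct conversion, which needs supporting cell tracing, for example with Plp1-CreER.

Count blind, treat each mouse as one replicate, and spread litters across time points. Keep the second utricle as a spare while you learn the dissection.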